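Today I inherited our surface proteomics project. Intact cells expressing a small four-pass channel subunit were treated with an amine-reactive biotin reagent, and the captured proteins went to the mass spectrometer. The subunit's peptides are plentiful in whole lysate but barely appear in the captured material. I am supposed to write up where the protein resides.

Capture here requires an accessible extracellular amine, and this subunit's short loops may offer none. It could be at the surface and still be missed. I will inspect our construct's predicted structure for exposed lysines and test whether a known surface-localized version labels well above an ER-retained one. Failing that, I will image an mCherry fusion with EGFP-CAAX by confocal microscopy, scoring each cell for the fraction of above-threshold marker intensity in pixels where mCherry also passes threshold. Blots of isolated plasma membrane, compared against the retained control, must agree before I assign a location.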